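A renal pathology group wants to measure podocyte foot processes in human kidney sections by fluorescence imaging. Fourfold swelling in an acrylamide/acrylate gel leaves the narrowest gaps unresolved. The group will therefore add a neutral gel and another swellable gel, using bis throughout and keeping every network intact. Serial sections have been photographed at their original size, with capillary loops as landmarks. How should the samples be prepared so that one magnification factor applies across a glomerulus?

Suppose a foot process of width w lies in a region that expands by a factor e, while the whole section expands by E. Its reported width is w × e/E. Calibration corrects the average enlargement, but any local departure passes straight into the answer.

One possible source of such departures is inherited from earlier castings. Polymerization leaves some bis attached by one end, with its other vinyl group still reactive. Simply pouring in the next mixture lets new chains bond at those sites. Networks meant to move independently become pinned together, which can lower E or make e uneven. Extra rinses leave these sites in place, and reducing bis risks an unstable gel. The sites should instead be consumed while there is no monomer to build on them.

Begin by embedding the section in swellable gel containing about 0.075% bis. Denature it, and confirm that this tough tissue expands about fourfold without tearing.

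Now perform the key treatment. Bathe the gel in 0.2% ammonium persulfate and 0.2% TEMED in water alone, with gentle motion, for 2.5 hours at 37 °C. Follow with half an hour in water at 37 °C and another at room temperature, so that residual initiator cannot set the next mixture too soon.

Immunostain if required, swell the sample again and cast the uncharged gel, without which the ionic soak would cost about half the width. This casting introduces new reactive sites, so repeat the treatment and both washes, checking that the stain persists. Finally, soak in the second swellable mixture, polymerize it and expand in water.

Obtain E from the capillary landmarks, and register the images to the originals to see how far e varies. Some uncleaved gels expand well untreated, and the gain in kidney is uncertain. Run an untreated serial section alongside to compare enlargement, warping and foot process outlines.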